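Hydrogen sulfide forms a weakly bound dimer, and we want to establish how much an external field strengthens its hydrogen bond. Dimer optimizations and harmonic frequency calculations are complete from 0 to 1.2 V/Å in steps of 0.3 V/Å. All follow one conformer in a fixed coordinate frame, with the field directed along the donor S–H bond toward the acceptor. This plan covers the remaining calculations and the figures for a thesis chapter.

The isolated molecule will first be optimized at every field, with its dipole aligned, so that strength can be reported as D(F) = 2E_monomer(F) − E_dimer(F). Reusing a zero-field monomer would mislabel the molecules' own stabilization as bonding. The H···S distance and force constant are unsafe substitutes, because neither measures the depth of the well.

All energies will be computed with CCSD(T), extrapolating triple- and quadruple-zeta correlation contributions as (64E₄ − 27E₃)/37. The main figure will show D against field and explain that it includes monomer deformation and reorientation.

The supporting figure will show Δν = ν(F) − ν(0) for the donor S–H stretch, assigned from its displacements, beside the monomer shifts. A deepening red shift and a lengthening S–H bond should qualitatively corroborate strengthening above about 0.5 V/Å. Near that field, a red shift need not mean stronger binding, so we will plot Δν against D and settle disagreements by the energy. That threshold is only roughly known, and we will locate it from our own curve.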